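**Background.** Seeing a trimmed RNA misfold, a hasty reader would decide that the cuts had entered its essential core. Yet a shorter fragment may fold perfectly well. The first cuts probably strand one side of a helix, which pairs in the wrong place until further trimming disposes of it.

Beta-spectrin invites a similar error in binding tests. With its first domain removed, it gives barely any signal with one partner. Remove the next helix as well and the signal becomes strong, probably because that helix conceals the site. Both molecules are hindered by something that an incomplete cut leaves in place.

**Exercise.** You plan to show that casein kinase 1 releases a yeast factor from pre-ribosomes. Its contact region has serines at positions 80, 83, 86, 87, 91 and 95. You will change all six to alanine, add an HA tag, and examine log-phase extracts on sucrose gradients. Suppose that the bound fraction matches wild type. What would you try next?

**Solution.** The design compares only two extremes, untouched and completely changed. If a remnant can be inhibitory, both extremes may work while an intermediate fails.

Here release corresponds to RNA folding or spectrin binding. The remnant would be serines that help the factor stay attached once the main phosphorylation sites are gone. Replace those too and release may resume, so that you underestimate the kinase's importance. The resemblance implies no common mechanism, and your next move is to change less, having already changed everything.

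An all-alanine cluster can look normal despite a clear defect in a subset mutant, probably because weaker binding makes phosphorylation unnecessary. This rests on one factor, but justifies including the following from the first round:

- Make alanines at 80, 83 and 86, whose spacing fits the kinase.
- Make the pairs 80/83 and 83/86, and the triple plus 87.
- Make glutamates at 80, 83 and 86.

Run these beside wild type and the full mutant. A true release block should raise the bound fraction and delay RNA maturation, and the glutamate version should relieve both if it mimics phosphate adequately.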